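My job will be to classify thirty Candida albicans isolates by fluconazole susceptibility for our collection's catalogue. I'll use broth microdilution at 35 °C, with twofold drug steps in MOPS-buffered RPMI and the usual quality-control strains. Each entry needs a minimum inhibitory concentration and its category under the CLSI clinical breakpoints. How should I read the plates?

Drifting pH is the obvious concern with azole endpoints, but the medium is buffered.

More interesting is that one reading will summarise a continuing exposure, and drug effects can wear off. An acidification blocker that cuts viral yield when newly added can leave it normal when present throughout, possibly because cells compensate. Candida, too, can regrow by 72 h after strong early killing by fluconazole plus cyclosporin A.

That misleads when an early number is taken to mean lasting suppression. My categories, though, come from breakpoints defined for a 24 h reading under exactly these conditions. Slow growth afterwards is tolerance, a separate property that doesn't change the category.

I'll therefore read at 24 h, confirm adequate control growth and in-range reference strains, and record the lowest concentration that reduces growth by about half. Then I'll apply the breakpoints as usual.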